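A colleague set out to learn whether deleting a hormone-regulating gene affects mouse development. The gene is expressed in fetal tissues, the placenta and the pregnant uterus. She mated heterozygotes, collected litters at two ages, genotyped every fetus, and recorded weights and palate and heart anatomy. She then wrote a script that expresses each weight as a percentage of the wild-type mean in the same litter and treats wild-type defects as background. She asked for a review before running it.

The script asks whether nulls differ from their siblings, but it cannot show whether either is normal. A gene that controls hormone exposure in the uterus and placenta can leave even wild-type fetuses delayed or malformed. Setting them to 100 percent erases any shared growth change, and calling their defects background may discard part of the phenotype. The main repair is an additional cross.

1. Set up wild-type × wild-type matings alongside new intercrosses for both ages. Use breeders from the same colony, matched for age and parity. Adding only the controls now would confound cross with collection date.

2. Choose litter numbers from the between-litter variance in the existing data. The dam is the replicate when crosses are compared.

3. Use raw weights and keep four groups: nulls, heterozygotes, wild-type littermates and offspring of wild-type parents. If the gene is imprinted, describe the heterozygotes as a mixture of parental origins.

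4. Model cross, genotype, sex and litter size, with litter as a random effect. Fit the ages separately because effects can reverse.

5. Report null minus wild-type littermate as the fetal genotype effect, and wild-type littermate minus offspring of wild-type parents as the shared effect. Their sum is the total departure from normal.

6. Score defects blind in every group and plot them against weight. Check whether open palates or septa persist near term, since early openings may reflect delay.

7. If the wild-type groups agree within a narrow confidence interval, littermates suffice for that outcome. If they differ, examine mating times and litter sizes and present both baselines.

8. To locate a shared effect, use reciprocal heterozygote × wild-type crosses or embryo transfer. The two basic crosses cannot separate maternal, paternal and sibling influences.

The evidence for this concern comes from Dio3 on one background, so she needs to measure its size in her own line.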